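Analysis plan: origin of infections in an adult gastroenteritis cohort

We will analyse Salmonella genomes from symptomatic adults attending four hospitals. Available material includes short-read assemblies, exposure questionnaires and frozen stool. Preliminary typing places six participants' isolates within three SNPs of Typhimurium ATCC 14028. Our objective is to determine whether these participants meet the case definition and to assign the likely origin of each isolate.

All six will remain provisional cases unless independent evidence indicates contamination. We will apply no SNP exclusion threshold, because circulating descendants of this control strain can match laboratory stocks exactly.

For each participant, we will weigh contamination or mix-up, laboratory-acquired infection, and community acquisition against the following evidence.

Every handling laboratory will supply its control strains and dates of use. Concurrent manual handling will make contamination more plausible, and absence of the strain will count against it. A separate laboratory will culture fresh stool where feasible, or otherwise the frozen specimen.

Assemblies will be cleared of extraneous DNA and compared with the reference and cluster members. Engineered elements will indicate laboratory origin, and newly acquired natural plasmids or prophages will favour outside circulation. Having neither will be scored as uninformative.

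Interviews will cover food, animals, laboratory employment, classes, household contacts and biological waste transport. We will verify related genomes' provenance with submitters.

Inconclusive origins will be reported as unresolved. We will neither assign individual probabilities nor link participants on similarity alone.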